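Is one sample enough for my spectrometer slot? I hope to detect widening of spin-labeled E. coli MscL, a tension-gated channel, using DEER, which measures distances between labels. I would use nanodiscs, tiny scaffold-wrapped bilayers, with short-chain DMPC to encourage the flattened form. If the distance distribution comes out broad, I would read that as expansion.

Best answer: Make two, using long, saturated DSPC for one and native E. coli lipids for the other. In nanodiscs, this channel partly expands in DSPC, stays mostly closed in native lipids and remains closed in DMPC. Breadth alone proves little, because distances vary widely even in native lipids.

Measure the same labeled mutant in both preparations. Predict its label distances from a closed structure and compare each distribution with that prediction. Take a poorer match in DSPC than in the control as your signal to commit further instrument time.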